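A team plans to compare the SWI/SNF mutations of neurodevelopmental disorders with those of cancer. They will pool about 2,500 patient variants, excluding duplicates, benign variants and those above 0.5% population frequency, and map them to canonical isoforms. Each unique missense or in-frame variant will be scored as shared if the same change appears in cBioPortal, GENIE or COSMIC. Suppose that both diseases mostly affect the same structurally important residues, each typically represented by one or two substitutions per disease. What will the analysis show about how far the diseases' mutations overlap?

The scoring rule counts a variant as shared only when both diseases have exactly the same amino acid change. If a neurodevelopmental patient has an arginine changed to glutamine and a tumor has that arginine changed to tryptophan, the rule finds no overlap, although both may disrupt the same contact.

This would matter little if the cancer databases contained nearly every possible substitution at each important residue, but here each disease typically contributes only one or two. Single nucleotide changes can produce roughly six different missense substitutions per codon, and at a structurally important position many of them will be damaging. If they were equally likely, a given neurodevelopmental variant would have about a one in six to one in three chance of an exact cancer match, even at a residue affected in both diseases. Shared mutational biases, especially CpG transitions, will raise that figure, but many variants will still go unmatched. In-frame insertions and deletions will also be missed whenever their boundaries differ.

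The team should therefore score overlap by residue as well, compare it with the overlap expected by chance, and report exact matches as a subset.

As planned, the analysis will substantially understate the overlap. It will probably label most variants as specific to neurodevelopmental disorders, making the diseases look largely distinct even though they mostly affect the same residues.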